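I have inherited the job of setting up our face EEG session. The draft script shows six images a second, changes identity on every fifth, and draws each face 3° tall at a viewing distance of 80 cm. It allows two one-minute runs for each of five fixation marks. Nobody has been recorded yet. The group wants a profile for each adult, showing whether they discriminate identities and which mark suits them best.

The identity response depends strongly on face size, even when the whole face sits near the fovea. With this script I should expect only about one adult in seven to pass at every mark, with no assurance that fixation will matter less.

My first change is therefore to enlarge the faces to 6.7°, where detection plateaus. That means 2 × 80 × tan(3.35°), or 9.4 cm. I can conservatively forecast complete profiles as p^k, for detection rate p and k conditions. Raising p from roughly 0.6 to 0.85 lifts that forecast from under a tenth to nearly half.

I will put marks on each eye, just below the nasion, on the nose and on the mouth. If time allows just one, I will use the mark below the nasion and expect about 15% to miss. Its advantage is not firmly established.

For analysis, I will choose harmonics of 1.2 Hz from the group spectrum, skipping multiples of 6 Hz. For every person and mark, I will sum spectral segments centered on those harmonics and pool the occipitotemporal electrodes. About 20 surrounding bins will supply the noise, leaving out the adjacent bins and the two most extreme. Detection requires z = (target amplitude − noise mean)/noise SD to exceed 1.64. The 6 Hz peak will confirm visual synchronization, but it appears even when faces are too small.

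If most people fail somewhere, I will not interpret preferences at that size. Otherwise, I will subtract the noise mean from each amplitude and flag marks more than 2.5 scaled median absolute deviations above the person's median. I will repeat recordings to confirm those flags, and try other marks before describing anyone as weak. These expectations apply to young adults, so I should pilot our own images and lengthen the recordings if needed.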